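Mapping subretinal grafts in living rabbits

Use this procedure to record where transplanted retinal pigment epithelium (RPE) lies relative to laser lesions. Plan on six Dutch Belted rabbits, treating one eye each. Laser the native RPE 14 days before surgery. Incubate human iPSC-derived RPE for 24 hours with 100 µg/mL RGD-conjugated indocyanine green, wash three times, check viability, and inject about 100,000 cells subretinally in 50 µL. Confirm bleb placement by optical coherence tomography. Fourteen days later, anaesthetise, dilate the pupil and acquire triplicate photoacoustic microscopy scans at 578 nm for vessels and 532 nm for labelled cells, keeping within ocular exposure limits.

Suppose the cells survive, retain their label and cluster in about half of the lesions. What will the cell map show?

A photoacoustic map shows whatever absorbs the excitation light, so the main concern is the 532 nm cell channel. Indocyanine green absorbs strongly at roughly 700–800 nm and very weakly in the green. Haemoglobin and melanin both absorb strongly at 532 nm, and Dutch Belted rabbits have pigmented RPE and choroid. The dye in a thin graft would have to rival those absorbers, which is implausible even with perfect label retention.

Would native pigment also hide the cells in the near infrared? Haemoglobin absorption falls by roughly a hundredfold at 700 nm, so blood becomes a minor problem. Melanin falls much less, but well-labelled clusters should be distinguishable against a measured baseline.

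As written, the cell map will largely resemble the 578 nm map, showing vessels, background melanin and laser scars with pigment loss or clumping. It will not reliably identify which half of the lesions contain grafts. Any melanin in the transplanted cells could add signal, but would look like host pigment. Move the cell channel to about 700–800 nm, scan the lasered areas at that wavelength before injection, and confirm the clusters with indocyanine green fluorescence registered to optical coherence tomography.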